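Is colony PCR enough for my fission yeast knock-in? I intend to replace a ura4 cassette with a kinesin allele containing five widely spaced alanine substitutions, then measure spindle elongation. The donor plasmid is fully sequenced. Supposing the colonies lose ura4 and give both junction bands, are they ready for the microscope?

Marker loss and junction bands report where DNA landed, without reading the codons inside. In budding yeast, a multisite *CDC24* allele can pass such checks after integration into a heterozygous deletion diploid and still give haploids that are wild type at one or both sites nearest the 5′ end. Whether fission yeast does this isn't established, but your checks would miss it. Amplify the whole kinesin allele from each final strain, sequence it, and compare it with the donor. Any unchanged site is untested, so image the isolates that have all five alanines.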